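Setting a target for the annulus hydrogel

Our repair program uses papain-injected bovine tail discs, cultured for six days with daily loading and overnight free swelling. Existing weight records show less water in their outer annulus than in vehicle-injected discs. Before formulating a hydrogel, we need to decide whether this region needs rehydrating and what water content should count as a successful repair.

Base the target on fresh tissue. Vehicle outer annulus can swell in culture, so a gel that matches it could push normally hydrated tissue above its native level.

1. Pilot fresh against vehicle discs. Evidence for the swelling is sparse and inconsistent across labs, and confinement, loading or osmolarity may change it. Use the pilot to choose sample size.

2. Fix an equivalence margin before the main run, because a nonsignificant difference does not establish a match.

3. Randomize each tail's discs to day 0, vehicle and papain. Sample day 0 discs at dissection. This step matters most, since it reveals which cultured group changed.

4. Standardize washing and harvest at one point in the loading cycle, because both can affect water content. Morning harvests reflect overnight recovery.

5. Cut about 50 mg each of outer annulus, inner annulus and nucleus. Pooling could hide swelling limited to the outer region.

6. Weigh immediately to limit evaporation, then lyophilize to constant mass. Water (%) = 100 × (wet − dry)/wet, counting bound and free water together.

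7. Estimate vehicle minus day 0, papain minus day 0 and papain minus vehicle by region. Include animal in the model, since discs from one tail are related, and adjust intervals for multiple comparisons.

8. Assay glycosaminoglycan in dried tissue and medium to confirm digestion. The nucleus can lose about half with little change in hydration after free swelling, and an outer annulus water gap need not mean local digestion.

9. Decide against day 0. If papain tissue is below it, that shortfall is what the gel should restore, and any vehicle gain is reported separately. If vehicle is above it and the papain interval lies within the margin, there is no meaningful deficit to repair. Record that treated tissue lacked culture swelling, without claiming protection. If the intervals are too wide to tell, postpone the decision.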